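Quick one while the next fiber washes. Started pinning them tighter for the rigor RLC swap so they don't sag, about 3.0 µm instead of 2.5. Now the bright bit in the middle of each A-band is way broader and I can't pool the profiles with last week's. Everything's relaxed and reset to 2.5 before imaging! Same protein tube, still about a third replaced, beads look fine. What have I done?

You've most likely widened the zone that labels best. In rigor, RLC tends to exchange more readily in the H-zone, probably because it's less crowded than the overlap lattice. Going from 2.5 to 3.0 µm widens that zone by about 0.5 µm, and the label stays put when you reset the length. Overall replacement can still come out near a third.

- For the next fiber, go back to 2.5 µm, checking by diffraction while relaxed and again in rigor. If it sags, mount a shorter segment or support it from below.
- This bias doesn't appear in every preparation, so confirm it with the images you already have. The bright region should be about 0.25 µm wider on each side, with total A-band width unchanged. If the whole band is wider or ragged, suspect stretch damage or poor register, and check single myofibrils.
- If you want even labeling, try exchanging under relaxing conditions as a separate series, and recheck both the profile and replacement.

Keep the 3.0 µm fibers as their own group, since rescaling won't make the profiles equivalent, and log the exchange length from now on. Two halves of one fiber, swapped at the two lengths and both imaged at 2.5, would turn this into a useful control.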